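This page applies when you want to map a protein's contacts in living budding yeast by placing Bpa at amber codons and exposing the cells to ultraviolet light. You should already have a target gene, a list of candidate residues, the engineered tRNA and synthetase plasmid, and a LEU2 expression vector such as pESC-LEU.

1. Inactivate the vector's leucine tRNA gene before making mutants, because it reportedly lowers Bpa incorporation sharply and could hide contacts. In pESC-LEU, delete the HpaI–SfoI segment and religate the blunt ends, after confirming that both sites are unique.
2. For other LEU2 vectors, search the sequence, since maps may omit this gene. In pESC-LEU, it begins 463 nucleotides upstream of the LEU2 start codon.
3. Verify the junction and growth without leucine, since selection must still work.
4. To measure the benefit, compare one amber construct on both backbones, as the evidence is only qualitative.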